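# Cap the responder cutoff when buffer itself activates neurons

In single-cell calcium imaging, some human iPSC-derived nociceptors treated with 20 µM oxaliplatin for 24 hours respond to buffer addition, even after a two-hour washout. These biological signals raise the usual responder cutoff, the buffer mean plus three standard deviations (SD), so any agonist responses below it are missed. For example, if 10% of cells respond equally to buffer, the cutoff reaches the full size of that response. How many agonist responders are lost in practice is not established.

Cap the cutoff, which needs only reanalysis. This is workable, though not shown to be more accurate than other rules.

1. Record each cell's fluorescence change (ΔF) after buffer and then after agonist.
2. Before comparing treatments, fix one ceiling above the buffer noise of untreated wells and below clear agonist responses. A ceiling of 18 intensity units suits one Fluo-4 setup, but calibrate your own and keep acquisition settings constant.
3. For each well, calculate the mean plus 3 SD of buffer ΔF. Count cells whose agonist ΔF exceeds this value or the ceiling, whichever is lower.
4. Separately report the percentage of cells whose buffer ΔF exceeds the ceiling. These cells can inflate agonist counts, so repeat treatment comparisons without them.

To remove buffer responses when measuring TRPV1, add 3 µM tetrodotoxin. This sodium-channel blocker abolishes them and spares TRPV1 responses. Whether it spares other receptor responses is not established.

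Buffer responses may reflect sensitivity to shear, general hyperexcitability or spontaneous firing. Sodium-channel block fits all three, and each would raise the cutoff.

The effect is known for one cell line and pipetting setup, although the arithmetic applies to any control containing real responses. Neither cisplatin nor a one-hour oxaliplatin exposure reproduces it. A lower agonist count need not mean an inflated cutoff: P2X3 responses fall after cisplatin, and after 20 µM oxaliplatin despite the cap.

To check another system, plot uncapped cutoffs for treated and untreated wells from one plate. Inspect traces and images of the largest buffer responses for drift or movement. Count agonist responders uncapped and at several ceilings, with and without buffer responders. This shows whether the cutoff changes your conclusion, but not why cells respond. Distrust differences that depend on one ceiling or on buffer responders.

Keep the usual cutoff if buffer evokes only low noise or capping changes no counts. If a wide spread is technical noise, capping creates false positives, so keep the higher cutoff and fix the acquisition. If real transients raise the cutoff, cap it and report buffer responders separately.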